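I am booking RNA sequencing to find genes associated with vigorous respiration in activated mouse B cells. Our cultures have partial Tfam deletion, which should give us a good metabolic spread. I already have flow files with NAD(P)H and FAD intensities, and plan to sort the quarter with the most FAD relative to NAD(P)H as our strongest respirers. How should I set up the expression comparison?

First test that gate with oligomycin, around 10 µM, on a spare aliquot. NAD(P)H should climb in respiring cells, whereas a flat response suggests a defect. Unlike acute inhibition, chronic mitochondrial DNA loss can hold NAD(P)H near resting levels and raise FAD/(NAD(P)H+FAD), so your gate could collect the weakest respirers and invert your gene list. Include resting and undeleted controls, equilibrated for 45–60 minutes with and without glucose. Labs disagree on this reversal, so verify oxygen consumption in the sorted fractions before labeling them for sequencing.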